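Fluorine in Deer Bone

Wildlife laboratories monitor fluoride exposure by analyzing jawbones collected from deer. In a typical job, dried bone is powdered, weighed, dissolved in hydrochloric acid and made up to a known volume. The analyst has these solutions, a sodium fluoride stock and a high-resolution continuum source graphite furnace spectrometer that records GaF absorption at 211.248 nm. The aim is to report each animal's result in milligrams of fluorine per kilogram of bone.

The most important choice is to vaporize only just hot enough to form GaF efficiently. Bone mineral seems to call for fierce heat, yet both its main components interfere more as temperature rises. Calcium that has little effect at 1300 °C can reduce recovery by roughly 20% at 1600 °C, probably because free calcium atoms bind fluorine as CaF. Phosphate adds overlapping absorption even at 1300 °C, and more when hotter. Calibration in water corrects neither.

1. On a zirconium-coated platform, pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C. Cool, then inject 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate.
2. Dry, then pyrolyze near 500 °C. Much fluorine escapes above 700 °C.
3. Scan vaporization from 1000 to 1600 °C using standards and diluted bone solution. Expect a steep climb to about 1200 °C, followed by a slower fall. Choose a setting just past the maximum, usually 1300 °C.
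4. Check recovery with and without calcium and phosphate at the levels in your samples. The bias estimates rest on little evidence, and heavier calcium loads, other modifiers or slurries need retesting.
5. Dilute toward 0.1 mg/L fluoride, which also eases suppression by the acid. Gallium may contribute a blank near 0.03 mg/L, limiting dilution. Repeat blanks to reveal carryover.
6. Look for the gallium line near 211.20 nm, which confirms an excess. Dense structure suggests phosphate and calls for further dilution. Least-squares correction requires a phosphate reference free of fluorine.
7. Unless dilution is many thousandfold, add 0.1 mg/L fluoride to a second, equally diluted portion, staying below about 0.4 mg/L. From integrated absorbances, calculate c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). This corrects sensitivity but leaves any spectral overlap.
8. Multiply c by the dilution factor and solution volume in liters, then divide by bone mass in kilograms. Compare with a fluoride electrode after identical extraction, expecting agreement only if the dissolved fluorine is fluoride.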